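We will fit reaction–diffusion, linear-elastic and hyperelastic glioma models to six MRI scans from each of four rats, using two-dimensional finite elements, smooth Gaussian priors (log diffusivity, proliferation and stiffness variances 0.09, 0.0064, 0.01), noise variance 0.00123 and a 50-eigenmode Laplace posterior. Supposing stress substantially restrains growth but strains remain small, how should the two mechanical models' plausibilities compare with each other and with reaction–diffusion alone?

At small strain, a hyperelastic law reduces to linear elasticity, provided the moduli and coupling to growth are matched. Strains of a few percent give stress differences of roughly a few percent, and the resulting differences in tumor fraction should generally sit below your noise standard deviation of 0.035. With the same priors, the two mechanical models should have nearly the same fit and complexity penalty.

One risk is that reaction–diffusion alone could imitate restraint by adjusting its parameter fields. Your priors allow roughly 30% variation in diffusivity and 8% in proliferation at one standard deviation, so it could absorb a weak or constant effect. However, those fields are smooth and fixed in time, whereas stress builds and moves as the tumor grows. Substantial restraint followed over six scans should leave a systematic misfit across many voxels. The stiffness field, held to about 10%, is unlikely to incur enough of a complexity penalty to offset that.

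The other risk is that the Laplace approximation distorts the evidence. To reverse a ranking, its error must differ between models by more than their log-evidence gap. Your fairly tight, smooth priors favor a near-Gaussian posterior, and 50 modes are adequate if the discarded prior-preconditioned eigenvalues are well below one. The two mechanical posteriors will also be so similar that their errors should largely cancel. What remains could reorder a near tie, but is unlikely to overturn a substantial gain in fit.

You should therefore expect the linear-elastic and hyperelastic models to have comparable plausibility, with both above reaction–diffusion alone, especially once later scans are included. With equal model priors, they would approach half each in the small-strain limit, although small differences summed over many voxels may tip individual rats either way. That would support mechanical coupling, with linear elasticity sufficient to describe it.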